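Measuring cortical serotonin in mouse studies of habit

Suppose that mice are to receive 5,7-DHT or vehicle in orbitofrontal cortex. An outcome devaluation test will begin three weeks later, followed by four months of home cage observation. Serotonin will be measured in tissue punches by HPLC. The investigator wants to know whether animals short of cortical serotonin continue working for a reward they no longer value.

Measure depletion when devaluation begins. Include at least five additional mice per group in the same surgery batch, match their care and training, select them randomly, and compare lesioned with sham orbitofrontal tissue.

Final punches alone may mislead. In male Lister Hooded rats, depletion is strong at three weeks, but serotonin can appear normal beyond three months despite earlier behavioral impairment. Regrowth is probable but unproven, and weaker initial lesions may contribute. Check for this pattern in mice by comparing early and final depletion, and never exclude a mouse solely for a normal final value.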